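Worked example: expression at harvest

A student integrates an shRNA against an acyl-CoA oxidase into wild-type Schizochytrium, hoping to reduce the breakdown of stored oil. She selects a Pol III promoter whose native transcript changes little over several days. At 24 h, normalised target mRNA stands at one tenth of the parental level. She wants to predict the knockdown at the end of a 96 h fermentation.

Answering "90%" would probably understate the remaining transcript severalfold. Silencing in Schizochytrium declines with culture age despite a steady promoter, perhaps for want of an amplifying RNA-dependent RNA polymerase. Introducing that enzyme improves late knockdown by roughly 20%, which serves as a stand-in for the loss:

K(96) ≈ K(24) − 0.20, or K(24)/1.2 if the improvement is relative.

She should therefore predict about 70–75% and call it an estimate. Because the direction is better established than the amount, she should also try losses of 5–35 points and measure at 96 h if her conclusion changes.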